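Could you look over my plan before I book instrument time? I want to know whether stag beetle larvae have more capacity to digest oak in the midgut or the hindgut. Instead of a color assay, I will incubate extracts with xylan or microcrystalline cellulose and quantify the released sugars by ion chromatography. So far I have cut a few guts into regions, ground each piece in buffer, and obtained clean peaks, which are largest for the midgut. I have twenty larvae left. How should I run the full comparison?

A ground gut segment contains both the enzymes that mix with the wood and the enzymes that stay with the wall. In the midgut, the peritrophic membrane keeps wood away from the epithelium, whose enzymes probably finish off soluble fragments. The wall can hold most of the midgut's activity, while hindgut activity is mostly luminal. Grinding can therefore reverse the ranking, and neither chromatography nor normalization will repair it. Assay contents and walls separately.

1. Weigh each larva. Put its midgut, anterior hindgut, and posterior hindgut in separate dishes, each with about 100 µL of cold buffer at that region's luminal pH.
2. Slit each piece, including the midgut's peritrophic membrane, and rinse out the contents without scraping. Put the fluid and every wood particle in one tube and the wall in another. This step matters most.
3. Sonicate, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatants.
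4. Wash the pellets with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again. Particles can carry about half of a compartment's luminal activity.
5. Assay both extracts at the regional pH with matching blanks, after confirming that your column tolerates the detergent.
6. Calculate activity per gram as (µmol sugar released per minute) × (extract volume / assayed volume) / body mass.
7. Add the two extracts, then the two hindgut compartments. Compare luminal totals within each larva, and also report walls and individual compartments.
8. Process intact segments from spare larvae. Contents plus wall should roughly match them, and a shortfall suggests handling losses.

Evidence for a reversal is thin and species differ, so calculate each region's luminal share. If the shares are similar, your original preparation ranks the regions adequately. Either way, you are measuring capacity, since actual digestion also depends on retention time.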